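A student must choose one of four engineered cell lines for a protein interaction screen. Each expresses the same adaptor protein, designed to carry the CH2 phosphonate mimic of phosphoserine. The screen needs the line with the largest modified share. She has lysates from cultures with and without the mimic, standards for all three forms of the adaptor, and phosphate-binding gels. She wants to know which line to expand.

**Where should she expect the mimic on a Phos-tag gel?** It can run far above both phosphoserine and serine, although its pKa suggests an intermediate position. Evidence is limited, so her standards must confirm this.

**Why not run until all three forms separate?** The mimic's band may become diffuse, making the ranking unreliable. She should stop once it is distinct and compact, leaving the other two together.

**How should she choose?** She should blot the whole resolving gel, find the high band unique to supplemented cultures, and rank lines by upper / (upper + lower).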